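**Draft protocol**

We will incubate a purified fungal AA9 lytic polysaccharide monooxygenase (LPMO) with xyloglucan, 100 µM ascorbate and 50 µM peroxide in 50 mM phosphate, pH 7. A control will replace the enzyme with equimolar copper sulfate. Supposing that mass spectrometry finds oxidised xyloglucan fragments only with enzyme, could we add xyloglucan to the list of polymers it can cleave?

**Comments**

Most readers will worry about cleavage by free copper, but your control covers that.

You also use one concentrated buffer throughout, and anything so plentiful can suppress the activity it should sustain. Phosphate can indeed slow LPMO copper reduction tenfold and hasten inactivation, and either may happen here. To mislead you, though, the loss would have to affect a conclusion about speed, amount or absence. Yours rests on the presence of a product. A hindered enzyme makes fewer fragments, but those it makes still demonstrate cleavage, so the conclusion would hold.

1. Run the reaction and control in phosphate as drafted.
2. Identify the oxidised fragments by mass.
3. If they appear only with enzyme, list xyloglucan as a substrate.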